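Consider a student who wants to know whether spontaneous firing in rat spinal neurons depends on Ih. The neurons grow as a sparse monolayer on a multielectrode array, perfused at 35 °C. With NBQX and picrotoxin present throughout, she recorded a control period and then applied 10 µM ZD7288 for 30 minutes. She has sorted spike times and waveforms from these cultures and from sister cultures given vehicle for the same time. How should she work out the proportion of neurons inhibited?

Divide each unit's firing rate in the last five minutes of ZD7288 by its rate in the five minutes before the drug arrived. Count the unit as inhibited if the ratio is 0.2 or less.

This comparison assumes that the drug has had time to act. That assumption can fail deep in a thick adult slice at room temperature, where nearly complete block of Ih can take 70–90 minutes, probably in part because the drug penetrates slowly. An early reading then makes dependent neurons look resistant. These neurons, however, form a warm monolayer in direct contact with the bath. The drug has no overlying tissue to cross, so the ordinary 30-minute application can be analyzed as recorded.

Report regular and irregular units separately, calling a unit regular when the standard deviation of its intervals divided by their mean is below 0.5. Inspect waveforms for lost units, and apply the same calculation to the vehicle cultures to assess rundown. Inhibition beyond that seen with vehicle supports dependence on Ih, although ZD7288 is not perfectly selective.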